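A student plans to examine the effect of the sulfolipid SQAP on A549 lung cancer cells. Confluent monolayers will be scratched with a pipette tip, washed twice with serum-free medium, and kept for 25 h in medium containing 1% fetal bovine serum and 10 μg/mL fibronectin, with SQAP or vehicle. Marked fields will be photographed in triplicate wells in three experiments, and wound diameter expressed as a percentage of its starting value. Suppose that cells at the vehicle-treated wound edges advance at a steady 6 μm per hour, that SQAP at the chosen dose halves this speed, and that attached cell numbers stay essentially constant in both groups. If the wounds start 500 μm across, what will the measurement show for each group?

A scratch closes from both sides, so its width falls at twice the speed of a single edge. The distance covered by each edge must therefore be doubled before it is subtracted from the starting width.

With vehicle, each edge advances 6 μm per hour for 25 hours, or 150 μm. Together the edges cover 300 μm, leaving a gap of 200 μm. This is 200/500, or 40%, of the starting value.

With SQAP, each edge advances 3 μm per hour, or 75 μm over the same period. Together the edges cover 150 μm, leaving a gap of 350 μm. This is 350/500, or 70%, of the starting value. Neither wound closes before the final photograph, so the full difference in speed is visible at the endpoint.

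A wider wound in treated wells could in principle mean that the compound was killing cells. For cell loss to explain a halving of closure, the treated monolayer would have to lose a substantial number of cells, or fall behind a growing control. Here, attached cell numbers stay essentially constant in both groups. Dying A549 cells generally round up and detach, and there is little division in a confluent sheet in 1% serum to conceal such losses. Killing is therefore not a credible explanation, and the steady counts also show that the vehicle wounds are not filling through population growth. The difference can be read as slower migration.

The student is reporting the width that remains, so the slower group gives the larger number, even though its closure is half that of the control, at 30% against 60%.

**At 25 hours, vehicle-treated wounds will measure 40% of their starting diameter (200 μm), and SQAP-treated wounds will measure 70% (350 μm).**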